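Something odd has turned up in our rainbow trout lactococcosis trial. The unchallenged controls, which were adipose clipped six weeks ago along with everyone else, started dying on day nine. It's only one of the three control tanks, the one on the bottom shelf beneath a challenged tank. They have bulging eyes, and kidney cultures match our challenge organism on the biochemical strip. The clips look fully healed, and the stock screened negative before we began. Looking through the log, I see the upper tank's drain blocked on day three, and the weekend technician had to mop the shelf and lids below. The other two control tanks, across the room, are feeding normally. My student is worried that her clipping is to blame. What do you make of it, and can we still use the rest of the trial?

Your student can relax. This was almost certainly the day three overflow carrying Lactococcus into the tank below, and six days to deaths fits well. Her clips have healed, and the healthy controls were clipped too.

The rest is probably usable:

- Exclude that tank, document the deviation and check that two control tanks give adequate replication. Analyse with and without the upper tank too, since the blockage may have stressed it.
- Isolate the affected fish and agree culling with your vet. Freeze isolates in case you need strain typing, which a strip can't provide.
- Check for shared water or equipment, including that mop, and culture kidney and brain from the remaining controls at termination.

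Next time, keep controls on their own rack and fit overflow drains to challenged tanks.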